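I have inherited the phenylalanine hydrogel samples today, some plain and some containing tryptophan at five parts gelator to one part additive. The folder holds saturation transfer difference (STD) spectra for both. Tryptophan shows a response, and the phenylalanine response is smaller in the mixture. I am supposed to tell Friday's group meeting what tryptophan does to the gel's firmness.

I cannot call this displacement, because fibres can gain material and sites. Gelator STD can fall whether firmness rises, holds or drops, and tryptophan's size and exchange do not exclude co-assembly.

I need fully relaxed proton integrals against a coaxial standard, at matched phenylalanine totals, to get solid fraction = 1 − visible/total. I also need wet-gel carbon-13 cross-polarisation magic angle spinning spectra, which reveal rigid material. Broad tryptophan peaks plus more solid phenylalanine would make stiffening plausible, whereas more dissolved phenylalanine would suggest softening. I will check either prediction on the rheometer.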